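A plant biologist would naturally assume that spoiling an enzyme's signal sensor leaves it idle. Yet in leaves, such mutations switch on the bacterial defence enzyme ThsA, draining the metabolite NAD+, possibly because the sensor also restrains it. One part can have two duties, and a mutation need not respect our interest in only one.

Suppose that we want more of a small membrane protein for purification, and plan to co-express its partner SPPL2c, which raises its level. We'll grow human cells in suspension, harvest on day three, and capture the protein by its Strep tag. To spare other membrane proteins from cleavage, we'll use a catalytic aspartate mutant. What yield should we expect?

The aspartate is our sensor pocket, changed for one reason while serving another. The analogy can't give us the direction, since ThsA gains activity. We have to know that SPPL2c uses both aspartates to help bind and protect an uncleaved partner. If our protein is protected that way, expect a yield nearer to that without SPPL2c. Trying the other aspartate would fail too, and we might abandon the scheme, believing that cleavage was essential.

Before scaling up, compare vector, wild type, the aspartate mutants and a PAL-motif mutant, which retains both aspartates. Measure yield, binding by co-immunoprecipitation, and cleavage of a known substrate. Grow the large culture with the PAL mutant if it binds and raises the yield without detectable cutting.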